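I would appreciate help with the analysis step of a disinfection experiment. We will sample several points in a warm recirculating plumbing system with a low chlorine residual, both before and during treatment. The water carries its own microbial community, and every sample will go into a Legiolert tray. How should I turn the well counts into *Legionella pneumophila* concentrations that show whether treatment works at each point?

The kit's table converts well counts to a most probable number (MPN), but first establish, point by point, that the wells contain *L. pneumophila*. In plumbing of this kind, one location can repeatedly saturate with false positives while another gives true ones. Direct conversion would then create an apparent hot spot and could reverse your verdict. Other bacteria probably cause the reaction. How often this local pattern occurs is unknown, as it has been established at only one port of a PVC loop receiving copper and silver.

Begin by telling everyone to keep the trays after reading. Confirm every location at the outset, since none can stand in for another. From then on, confirm whichever trays are saturated, surprising or decisive.

For each such tray, number the positive wells and draw five to ten at random. Test their contents by *L. pneumophila* qPCR, together with an aliquot to which you have added *L. pneumophila*. That spike shows whether the reaction works in the well liquid. If it does not amplify, dilute or purify the contents and repeat the test.

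If you have the staff, collect 1 L for an independent comparison. Concentrate 850 mL on a 0.45 µm filter, and divide the recovered material between qPCR and buffered charcoal yeast extract agar. Plate it with and without heating at 50°C for 30 minutes, and allow 5 days at 36°C. Plates lacking *L. pneumophila* next to saturated trays point to interference.

In the analysis, do not use the share of confirmed wells to adjust a concentration, and do not enter a falsely positive sample as zero, because the pathogen may still be there. Nor can qPCR measure killing, since dead cells also give a signal.

Finally, sort the locations. Where wells confirm consistently, report the MPN, reduce testing to spot checks and recheck when conditions change. Where wells fail and the spike amplifies, label the MPN unreliable, continue confirming, and assess treatment from plates and confirmed results.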